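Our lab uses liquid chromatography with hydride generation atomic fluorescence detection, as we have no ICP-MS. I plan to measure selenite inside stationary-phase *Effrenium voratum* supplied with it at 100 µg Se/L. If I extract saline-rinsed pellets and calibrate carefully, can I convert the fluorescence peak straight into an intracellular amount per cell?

Your signal arises when selenite leaving the column is converted to a volatile hydride, atomized and made to fluoresce. Any selenite that reaches the extract contributes, wherever it was in the pellet. In cultures like yours, a saline wash leaves more selenite than one containing phosphate, while organic selenium is much the same after either. No detector or calibration can undo that difference.

Prepare two sets of pellets at 5,700 × g for 20 minutes. Wash one set three times with ice-cold 25 mM sodium phosphate in 0.6 M NaCl and 2.38 mM NaHCO₃, pH 7.5, spinning at 3,800 × g for 10 minutes and decanting each time. Keep every spin at 4 °C. Treat the second set alike, but leave out the phosphate.

Phosphate may displace selenite from cell surfaces, but that explanation is untested, and it could instead draw some out of the cells. Check your peak by standard addition, replace "intracellular" with "putative, wash-resistant", and publish the values from both preparations.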